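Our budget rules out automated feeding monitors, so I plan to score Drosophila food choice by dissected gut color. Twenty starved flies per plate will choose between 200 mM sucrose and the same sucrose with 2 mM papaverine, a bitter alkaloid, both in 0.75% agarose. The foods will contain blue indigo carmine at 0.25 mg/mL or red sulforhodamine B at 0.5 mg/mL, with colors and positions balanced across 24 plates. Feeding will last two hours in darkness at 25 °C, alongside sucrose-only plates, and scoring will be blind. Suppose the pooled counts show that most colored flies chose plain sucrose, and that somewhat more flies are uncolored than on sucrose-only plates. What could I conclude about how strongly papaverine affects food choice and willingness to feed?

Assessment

Gut color records swallowed dye, so I can only equate it with feeding if both foods mark flies equally well. Could a liking for one dye or location create this result? Balancing colors and positions cancels those preferences, darkness removes visual cues, and blinding protects the scoring. Could papaverine make the food osmotically different? Adding 2 mM to 200 mM sucrose changes the solute concentration by only one or two percent, which I can dismiss.

Might papaverine affect the dyes themselves? It is a bulky weak base with a pKa near 6.4, so much of it is positively charged in mildly acidic food. Both dyes carry negative sulfonate groups, and such ions can form poorly soluble salts with alkaloids. Is there enough to matter? Indigo carmine comes to about 0.54 mM with two charges, and sulforhodamine B to about 0.9 mM with one net charge. Each needs only around 1 mM of cation, so 2 mM papaverine could tie up a substantial share, although I cannot tell from concentrations alone whether it will precipitate.

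What would I see if it did? Dye trapped in the agarose could leave the food looking colored while marking guts poorly. Flies eating only papaverine food could appear unfed, and flies eating both could appear to have chosen plain sucrose. That would produce both observations. Swapping colors would not cancel it, because the loss always follows papaverine, and sucrose-only plates would never reveal it. Since plain sucrose remains available, bitterness alone also need not leave more flies empty.

I would read the counts as probable avoidance of uncertain strength, and conclude nothing yet about willingness to feed. Unequal marking is a credible risk, though far from certain. Before running the plates, mix each dye in sucrose solution with and without papaverine, let it stand for the preparation and feeding time, then centrifuge and compare the liquids' color. If both dyes stay equally strong, the plate-by-plate preferences become believable.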